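Established laboratory stocks carry traits that nobody chose, and these are easily mistaken for experimental findings. The stock strain of the worm mutant ceh-17 sleeps roughly normal amounts around moulting, so the gene looks dispensable. Cross it into a wild-type background, however, and a sleep deficit appears. Something else in the stock, possibly a second known mutation, conceals it.

**Exercise**

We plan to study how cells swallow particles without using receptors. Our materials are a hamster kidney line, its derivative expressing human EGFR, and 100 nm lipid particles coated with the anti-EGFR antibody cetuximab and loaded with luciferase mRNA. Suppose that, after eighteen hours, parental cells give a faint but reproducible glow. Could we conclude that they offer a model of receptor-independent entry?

**Solution**

Like the worm, the parental line is being judged by its label, although its remaining genes can shape the result. The worm's background hides an effect, whereas this one could supply one: the antibody may recognise the hamster's own receptor. We could end up studying the very kind of entry that we meant to exclude.

We can conclude only that entry doesn't require human EGFR. Although cetuximab misses mouse EGFR, hamster kidney cells can stain with an anti-human EGFR antibody and admit a targeted agent by a route that cetuximab blocks, probably hamster EGFR. Cell lines can't be outcrossed, so block instead. Treat both lines with and without free cetuximab, starting near 80 µg/mL, from an hour before dosing onwards. Only the signal that survives full blocking is a candidate for receptor-independent entry.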